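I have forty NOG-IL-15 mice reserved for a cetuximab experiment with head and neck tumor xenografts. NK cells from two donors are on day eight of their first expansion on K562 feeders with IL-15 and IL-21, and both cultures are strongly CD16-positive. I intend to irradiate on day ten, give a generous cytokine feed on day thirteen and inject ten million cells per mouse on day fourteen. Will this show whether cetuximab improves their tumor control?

Cancel the day-thirteen cytokines. Such strongly stimulated cells can make irradiated recipients lose weight in a day or two, sometimes drastically depending on the donor. Rinsing them at harvest will not reverse their activation.

Use this batch for a small pilot of both donors. Give 0.9 Gy on day ten. On day twelve, wash more cells than you need and replate them at a million per mL in cytokine-free RPMI containing 10% serum. Between then and day fourteen, CD69 should decline, with viability, CD16, NKp46 and NKG2D maintained. Wash and inject your planned dose intravenously. The animals' IL-15 takes over, with no apparent penalty in persistence or antibody-directed killing.

Reliability across donors is unproven, so weigh before dosing and every day, observing your humane endpoints. Measure plasma human IFN-γ early and human CD45⁺CD56⁺ cells around week three. If weight drops, extend the rest to four days or replace that donor.

Then expand afresh and compare no treatment, cells, cetuximab and both. Attributing the antibody's effect specifically to human cells calls for Fcγ receptor knockout hosts that also supply human IL-15.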